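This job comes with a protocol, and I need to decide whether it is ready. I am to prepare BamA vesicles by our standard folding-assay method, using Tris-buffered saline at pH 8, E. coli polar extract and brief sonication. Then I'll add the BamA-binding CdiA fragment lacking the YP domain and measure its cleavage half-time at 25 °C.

The method is "standard" for a reaction other than the one I'm measuring. Two reactions can involve the same protein yet depend on quite different conditions, so the method's track record may be irrelevant. BamA actively folds barrels, whereas CdiA probably uses it just as a landing place before inserting. With this extract I'd detect no cleavage, have no half-time to fit, and perhaps discard good CdiA.

I'll change the lipid before starting. Cleavage is known only in saturated C10–C14 phosphatidylcholines, so I'll take the best, DMPC, at about 600 lipids per BamA. I'll sample 1 µM CdiA with 2.5 µM BamA over four hours, keeping the temperature steady. That should yield over 70% cleavage. Receptor-free cleavage in DMPC is only around a tenth, and I'll follow it in matched empty liposomes.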